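How do you know that a marker belongs to only one kind of cell? In the mouse abdominal cavity, CD115 is often taken to mean macrophage, but apparent dendritic cells carry it too. Trust it alone, and one population swells on paper while the other shrinks. Its exclusivity was assumed beyond the places where anyone had checked. I thought of this on reading your plan.

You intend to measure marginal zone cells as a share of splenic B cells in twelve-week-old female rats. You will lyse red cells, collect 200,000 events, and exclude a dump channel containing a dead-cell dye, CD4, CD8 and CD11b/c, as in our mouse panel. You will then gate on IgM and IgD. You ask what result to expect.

You too are letting a marker assign identity on unfamiliar ground, where it may claim cells of another lineage. CD4 is your CD115, the discarded T cells are your macrophages, and any CD4-bearing B cells are the dendritic cells that go missing. In your case, though, the misassigned cells vanish before you ever plot them.

Expect a marginal zone share that is much too low. Most rat marginal zone B cells have surface CD4, which their mouse counterparts lack, and nearly half are about as bright as CD4 T cells. Judging from that staining, your dump could take half or more of them while sparing follicular cells.

Please replace CD4 in the dump with CD3 or TCRαβ. Then gate positively on CD45RA and count the IgM-high, IgD-low cells. Before settling the panel, try each dump antibody separately on unseparated splenocytes, view marginal zone and follicular cells individually, and drop any antibody that stains either.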